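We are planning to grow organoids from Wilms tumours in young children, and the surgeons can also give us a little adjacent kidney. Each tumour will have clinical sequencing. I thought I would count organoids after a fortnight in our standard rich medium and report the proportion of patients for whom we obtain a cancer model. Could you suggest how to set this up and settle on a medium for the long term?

A quick count could credit you with cancer models that are really normal kidney. Rich medium contains R-spondin1 and A83-01, and each supports normal kidney organoid growth. Common adult renal cell carcinomas do without both, although they nearly always need EGF. Childhood tumours may have other requirements, so determine those first.

1. Save some tumour-rich tissue and confirm a tumour-specific mutation or copy number change in it.
2. Culture tumour and adjacent kidney side by side, in complete medium and with each factor withdrawn singly. Only the kidney cultures can reveal whether a withdrawal puts normal cells at a disadvantage.
3. At two weeks, score number and morphology against complete medium.
4. Combine the omissions that spare tumour and reduce normal growth, and confirm them over several passages. Retain anything the tumour needs, even R-spondin1 or A83-01.
5. Compare the marker with the saved tissue after two or three passages.

Where the marker fades, exclude that culture from your tally and try isolating and genotyping single organoids. Where growth and marker both persist, count the model and adopt that medium.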